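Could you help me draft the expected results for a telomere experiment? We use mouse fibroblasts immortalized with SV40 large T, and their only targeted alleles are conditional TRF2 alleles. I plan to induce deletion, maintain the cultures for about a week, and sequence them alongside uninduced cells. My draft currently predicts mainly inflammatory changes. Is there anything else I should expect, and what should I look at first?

Add induction of p53 targets, especially Cdkn1a, and a halt in proliferation. These are easy to omit because large T inhibits p53, but your cells still make the protein, and continuous signaling from exposed telomeres probably activates enough to drive transcription.

Start by testing your ranked results for Hallmark p53 enrichment. See whether Mdm2 and Gdf15 accompany Cdkn1a, which can increase by other routes. Do this before explaining any result by p53 inactivation. There is too little evidence to promise a fold change, so measure yours by quantitative PCR against the uninduced cultures.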